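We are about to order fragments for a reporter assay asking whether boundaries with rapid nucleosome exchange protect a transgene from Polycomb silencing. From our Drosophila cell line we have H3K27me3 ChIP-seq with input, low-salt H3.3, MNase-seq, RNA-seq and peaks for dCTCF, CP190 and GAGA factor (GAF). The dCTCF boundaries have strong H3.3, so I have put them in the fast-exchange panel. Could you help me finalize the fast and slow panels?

Hold the order, because your fast panel may well be slow. At dCTCF-bound boundaries, low-salt H3.3 peaks where metabolic labeling of new histones falls below the surrounding level. H3.3 does track turnover genome-wide, and both increase at GAF sites, but its abundance depends on which variant is deposited and how long it remains. Sorting on H3.3 could therefore invert your conclusion.

1. Obtain labeling data, such as CATCH-IT, for your line. This matters more than anything else below.

2. Place the boundaries accurately. Count input-normalized H3K27me3 in 200 bp bins and compute T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero. Find candidates with 4 kb flanks, using a threshold from randomly resampled bins. In each, take the bin with the largest |T(4 kb) × T(600 bp)|.

3. Flip them to face the same way, and verify that expression and active marks are higher on the euchromatic side.

4. Sort them by the proteins bound within 1 kb. Keep non-boundary sites as comparisons, since dCTCF elsewhere lacks the mismatch.

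5. Overlay H3.3, labeling and nucleosome density for each class. Expect H3.3 to peak roughly 200–600 bp into euchromatin, and ask whether labeling there is above or below its flanks. Both signals should rise at GAF sites.

6. Use your MNase data to test whether any dip remains after allowing for occupancy. These positions are nucleosome-poor, which can depress labeling depending on normalization.

Then assign classes to panels by labeling. Without it, call the panels H3.3-rich and H3.3-poor, and note that dCTCF boundaries probably exchange more slowly than their neighbors.

This pattern is known only from averages in one fly line. It neither classifies a single fragment nor shows what makes a barrier, so measure labeling at the integrated reporters too.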